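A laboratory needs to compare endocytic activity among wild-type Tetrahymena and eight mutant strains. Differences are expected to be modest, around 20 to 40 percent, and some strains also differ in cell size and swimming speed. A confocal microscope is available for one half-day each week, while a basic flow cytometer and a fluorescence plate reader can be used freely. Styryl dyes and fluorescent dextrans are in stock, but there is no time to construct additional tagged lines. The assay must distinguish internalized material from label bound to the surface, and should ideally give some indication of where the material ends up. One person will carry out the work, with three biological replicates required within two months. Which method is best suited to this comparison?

Flow cytometry of styryl dye uptake is the best fit. It measures thousands of cells regardless of swimming speed, whereas a plate reader averages in dead cells and free dye, and confocal time is too scarce for nine strains.

1. Transfer matched log-phase cultures into 10 mM Tris, pH 7.5, for a fixed rest. Run all strains on three separate days, with staggered starts.
2. Label with 5 µM FM1-43 or FM4-64 for 0, 5, 10 and 20 minutes, after piloting the linear range.
3. Wash twice in cold buffer to remove surface dye and read promptly. Subtract each strain's ice-labeled control to correct for residual binding, confirming once by confocal that its signal is superficial.
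4. Exclude damaged cells with a spectrally compatible viability dye and collect 10,000 events, checking that the fluidics accept 50 µm cells.
5. Compare slopes of median fluorescence against same-day wild type, both per cell and normalized to microscopically measured size, since forward scatter is only a rough proxy.

Use the confocal sessions for pulse-chase imaging of strains that differ, adding LysoTracker to assess delivery to acidic compartments. Immobilized cells can gradually develop apparent multivesicular phagosomes that collect FM4-64, so use fresh mounts and score cells with few or none, noting rejections per strain. Dextran mainly reports food vacuole uptake, so run it in parallel to flag feeding defects, which also alter styryl signal.

Three replicates may miss a 20 percent difference, so use spare weeks to reach five or six.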